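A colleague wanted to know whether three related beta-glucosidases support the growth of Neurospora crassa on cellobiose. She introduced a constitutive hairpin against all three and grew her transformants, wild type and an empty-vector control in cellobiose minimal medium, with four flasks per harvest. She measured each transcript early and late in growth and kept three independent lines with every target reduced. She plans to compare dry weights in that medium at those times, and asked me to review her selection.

Her selection is sound. Choosing multi-gene knockdowns in culture becomes risky when the phenotype belongs to another environment, particularly host tissue, where a silenced target can recover or surpass wild type. She will weigh mycelium grown in the medium she screened, at the ages she sampled, so her expression data already describe the relevant condition. No additional screen is called for.

She also did well to examine the genes individually and to retain several independent lines. Her write-up should give the usual details, including primer positions outside the hairpin, reference stability, amplification efficiencies and the levels of untargeted paralogs. With efficiencies near 100%, she can report 2^(−ΔΔCq), where ΔΔCq is a line's reference-normalized Cq minus that of wild type at the same harvest.

I told her to go ahead with the growth comparison, saving some material to confirm knockdown and assay total beta-glucosidase activity. If all three lines accumulate less mass than both controls, she can conclude that the targeted enzymes contribute to growth on cellobiose.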